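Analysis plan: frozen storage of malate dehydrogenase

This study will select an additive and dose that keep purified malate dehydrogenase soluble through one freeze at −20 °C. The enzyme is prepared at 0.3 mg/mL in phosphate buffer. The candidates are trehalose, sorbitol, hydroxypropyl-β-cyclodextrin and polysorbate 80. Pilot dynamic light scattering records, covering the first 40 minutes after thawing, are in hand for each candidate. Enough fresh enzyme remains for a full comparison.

The primary endpoint will be the fraction of protein that sediments. Scattering cannot decide the choice, because damage precedes the first reading and the largest particles dominate the signal. An additive that only arrests aggregate growth can give a flat record with almost no enzyme in solution.

1. Doses. Trehalose, sorbitol and cyclodextrin will span well below 1 mM to tens or hundreds of millimolar, continuing far past any dose that flattens the record. Polysorbate 80 will be tested around 0.2–0.8 mM. Additive-free and never-frozen controls will be included. Low doses benefit some proteins, but the evidence is inconsistent, so no dose will be presumed to succeed or fail.

2. Selection. Thawed samples will be centrifuged identically. Loss will be calculated as 1 − A/A₀, where A is supernatant protein absorbance and A₀ is that of never-frozen enzyme. Additives will be ranked by the lowest dose giving zero loss, even if scattering ranks them differently. Spin conditions will be reported, since a benchtop centrifuge may remove less than an ultracentrifuge.

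3. Growth kinetics. Initial scattering rates will be fitted to v/v₀ = 1/[1 + (L/L₅₀)^h], where v₀ is the additive-free rate, L the dose and h the steepness. The half-effect dose L₅₀ will describe growth suppression only, as protection may require many times more.

4. Particle size. Hydrodynamic radii will be inspected from the first time point. A stationary population near a micron will count as aggregate already formed. Number-weighted distributions will not be relied on, because small particles dominate them even after heavy precipitation.

5. Surviving protein. Sedimentation velocity will distinguish the native oligomer from small associates. Calorimetry or circular dichroism will assess folding, with a missing melting transition indicating lost folded protein.

The recommendation will cover only this enzyme, buffer and stress. Any claim of retained activity will require a separate assay.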